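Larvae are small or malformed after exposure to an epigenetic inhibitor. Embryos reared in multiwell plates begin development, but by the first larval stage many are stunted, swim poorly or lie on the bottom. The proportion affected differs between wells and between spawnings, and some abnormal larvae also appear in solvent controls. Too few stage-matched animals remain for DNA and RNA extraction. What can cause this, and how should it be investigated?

The likeliest explanation is inhibitor toxicity on top of a stressed culture. Abnormal solvent controls mean the drug cannot be the only cause. Differences between spawnings point to gamete quality or polyspermy, while differences between wells suggest crowding, decaying eggs or evaporation. The solvent may also contribute.

To separate these, run a small plate with untreated, solvent and inhibitor wells in triplicate, alongside an untreated beaker culture. Use three spawnings, kept separate, and score fertilisation, early cleavage and larval shape. Poor development even in the beaker implicates gametes or water, and fresh water from another source will distinguish them. A healthy beaker with poor untreated wells implicates the plate conditions. Solvent wells doing worse than untreated wells implicate the solvent.

Fix the controls first. Use fresh gametes, rinse off excess sperm, and keep only batches with about 90% fertilisation and even cleavage. For small marine embryos, start at 10 to 20 per mL in filtered water at a steady temperature. Fill the outer wells with water alone and randomise treatment positions. Keep DMSO equal across treatments, ideally 0.01% and at most 0.1%. Aim for at least 80% normal control larvae.

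Then test five or six inhibitor concentrations in threefold steps downward, and compare continuous exposure with a short pulse after early cleavage. Prepare unstable drugs such as azacytidine fresh. Measure the targeted mark and choose the lowest dose that reproducibly changes it, even modestly. If defects always accompany that change, they may be a real consequence of inhibition, which a chemically unrelated inhibitor can help confirm.

If your target is DNA methylation, compare compounds too. Cytidine analogs such as azacytidine and decitabine can deform embryos with little or no demethylation, and sensitivity varies even between related species. Include zebularine, a sometimes gentler analog, at around 50 µM, and the DNMT1 inhibitor GSK-3484862 at around 5 µM. The latter isn't incorporated into DNA and may spare development, but check survival and methylation with both in your species.

For extraction, scale up in beakers and take DNA and RNA from one lysate with a low-input kit. Check whether treated larvae catch up a few hours later, and if so sample by both age and stage. Avoid picking only normal swimmers, since that selects the least affected animals. If numbers remain low, collect before the defects appear.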